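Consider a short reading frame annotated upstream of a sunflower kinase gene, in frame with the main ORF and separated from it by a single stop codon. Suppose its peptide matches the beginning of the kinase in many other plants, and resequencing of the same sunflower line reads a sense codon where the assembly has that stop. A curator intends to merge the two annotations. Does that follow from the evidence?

Start from how a homologous record gets classified. If the candidate's match lies inside the main ORF, the record adds to the fused count, F. Otherwise it adds to the separate count, S. The fused fraction is F / (F + S).

A protein fragment contributes to F because it belongs to the protein. Yet a true upstream regulator can contribute as well: one flowering-plant family reaches about a quarter. It follows that fusions across many species cannot alone establish misannotation. When database matches are the only evidence, conserved candidates below 0.3 are therefore normally kept, with widely fused ones left unresolved.

That reasoning assumes that the candidate ends at a real stop codon in its own species. Here resequencing removes the assumption, because the stop is an assembly error. Put the correct codon in its place, and a ribosome starting at the upstream start continues, in frame, through the kinase. There is one ORF, and the matches in other plants agree with it.

No value of the fraction could restore the missing stop. The candidate is a protein fragment, and the curator should merge the annotations.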